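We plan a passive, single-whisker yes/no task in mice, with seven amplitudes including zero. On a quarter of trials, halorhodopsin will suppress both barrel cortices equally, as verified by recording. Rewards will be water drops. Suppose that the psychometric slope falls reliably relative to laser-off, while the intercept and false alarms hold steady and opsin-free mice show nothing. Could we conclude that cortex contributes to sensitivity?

Best answer: Blaming a deficit on the function you meant to remove is risky whenever the intervention can disturb something else too. In this task, contralateral silencing can bias reports toward "no" and ipsilateral silencing toward "yes", probably through downstream imbalance, so comparing sides overstates the sensory loss. Reports from different labs are mixed, and anyone silencing one side should check for it.

That imbalance, however, requires unequal treatment of the hemispheres. You suppress both equally, and your steady intercept and false alarms would already show that bias had not moved.

So yes. Make the ordinary comparison with laser-off, and report the slope reduction, with its interval across mice, as your estimate of the cortical contribution to this task.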